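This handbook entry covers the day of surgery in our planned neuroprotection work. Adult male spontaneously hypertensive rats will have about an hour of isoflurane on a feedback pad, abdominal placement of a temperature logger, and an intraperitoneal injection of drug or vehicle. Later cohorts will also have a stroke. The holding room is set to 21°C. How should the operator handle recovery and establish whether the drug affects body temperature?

1. Use the pad throughout surgery, but remember that its protection ends when the rat leaves it. In unwarmed cages at 21°C, these rats can cool by 2–3°C within about an hour of waking, even after vehicle.
2. At waking, cage each rat singly, half over a 37°C mat, for six hours. This keeps it warmer and lets it leave the heat.
3. Log core temperature every five minutes from waking for 24 hours, because starting at two hours can miss the minimum. Record cage-side air temperature, which may affect the dip.
4. Review the first four to six rats at waking and at 20, 45, 60, 90 and 120 minutes. If any are below about 36°C, adjust warming and repeat. Above about 38.5°C, reduce heat and look for fever.
5. Repeat that check for stroke cohorts and any new drug, strain or room. Whether stroke alters the dip isn't established, so never rely on fever to offset it.
6. Read absolute values, since matching groups may both be hypothermic and cooling protects the brain. Accept the setup only when both stay near 37–38°C.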